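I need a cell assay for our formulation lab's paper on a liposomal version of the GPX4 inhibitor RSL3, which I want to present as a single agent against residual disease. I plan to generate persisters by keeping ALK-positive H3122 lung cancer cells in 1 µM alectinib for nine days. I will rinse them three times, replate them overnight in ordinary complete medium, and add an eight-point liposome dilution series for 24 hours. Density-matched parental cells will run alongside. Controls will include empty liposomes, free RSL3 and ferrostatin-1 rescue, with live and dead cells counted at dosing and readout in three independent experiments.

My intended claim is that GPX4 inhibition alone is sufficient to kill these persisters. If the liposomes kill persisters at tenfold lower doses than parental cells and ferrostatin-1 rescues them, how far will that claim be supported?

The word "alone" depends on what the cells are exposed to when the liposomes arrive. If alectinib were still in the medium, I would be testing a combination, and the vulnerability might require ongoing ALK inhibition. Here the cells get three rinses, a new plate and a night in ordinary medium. That clears the medium, but does it switch ALK back on? Alectinib is lipophilic and binds protein heavily, so after nine days at 1 µM the cells could carry enough into the new plate to keep the kinase suppressed. The persisters would then face two inhibitors while the parental cells faced one. I could see a tenfold window and ferrostatin-1 rescue either way, because rescue identifies how cells die without showing what made them vulnerable. Free RSL3 would share the same carryover, and simply waiting longer risks losing the persister state.

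As planned, the result would support selective ferroptosis in persisters one day after washout, with ALK suppression possibly continuing. It would not establish that GPX4 inhibition alone is sufficient.

I will add sister wells and blot phosphorylated and total ALK at dosing and readout, alongside untreated parental cells and persisters kept on alectinib. If ALK phosphorylation has recovered by dosing and the selective killing holds, I will claim single-agent activity in culture. Otherwise I will keep the narrower wording.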